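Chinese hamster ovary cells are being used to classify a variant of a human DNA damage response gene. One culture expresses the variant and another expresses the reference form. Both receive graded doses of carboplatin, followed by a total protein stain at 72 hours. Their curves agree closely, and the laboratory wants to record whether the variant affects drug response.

Write the signal as L + A·f(t), where L comes from survivors, A from fatally damaged cells, and f(t) is the fraction of those still attached. While f is near 1, cultures with very different L can give equal totals. Replication cannot shrink f, and another drug has its own f. Waiting does shrink it.

Therefore, before recording no effect, compare IC50(variant)/IC50(reference) after parallel 72-hour and 120-hour exposures, in three independent runs with lower doses added and untreated wells still growing. This explanation remains unverified, so check any late resistance by growing colonies after drug removal.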